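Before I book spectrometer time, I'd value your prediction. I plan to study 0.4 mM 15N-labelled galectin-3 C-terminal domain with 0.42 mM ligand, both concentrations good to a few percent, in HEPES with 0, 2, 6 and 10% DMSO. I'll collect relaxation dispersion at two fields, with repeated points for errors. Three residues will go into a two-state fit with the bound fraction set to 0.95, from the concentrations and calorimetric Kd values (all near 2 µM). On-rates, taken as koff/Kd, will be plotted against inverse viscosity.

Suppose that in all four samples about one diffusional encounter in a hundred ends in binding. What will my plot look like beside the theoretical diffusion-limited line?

Your points should lie about a hundredfold below the theoretical line, around a line with roughly 1% of its slope. On shared linear axes they'll look almost flat, so use a log scale.

A constant success rate simply scales the encounter rate. Going to 10% DMSO raises viscosity by roughly a quarter, so the true on-rate should fall by about a fifth.

Could fixing the bound fraction upset that? Your concentrations and Kd do give 0.95. Since koff is kex times the free fraction, what matters is the error in that 0.05. A few percent in concentration puts it at roughly 0.04 to 0.065, shifting the rates by some 20 to 30%. That's nowhere near a factor of a hundred. If the samples share stocks, that error also moves all four points together and preserves the trend. Independent pipetting errors could blur so shallow a slope, so split one protein and ligand mixture four ways.

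I'd expect on-rates that rise modestly with inverse viscosity while staying two orders of magnitude under the diffusion limit.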